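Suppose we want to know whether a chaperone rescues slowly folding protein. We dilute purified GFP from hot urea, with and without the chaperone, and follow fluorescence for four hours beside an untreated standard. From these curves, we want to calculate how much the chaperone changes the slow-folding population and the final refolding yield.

Both answers depend on whether the returning light comes from molecules that were fluorescent before. Apparently, some purified GFP is misfolded and immature, and refolding lets it mature. No deliberate reduction is needed. Expect around 10–20% of recovery at roughly 0.02 min⁻¹, which could easily pass for a population awaiting rescue.

So we fit three rising exponentials, if the curves support them, and let the slowest rate vary. We also denature the same variant with 5 mM dithionite and dilute it into each aerated assay mixture without dithionite. A single exponential gives the reoxidation rate.

If the slowest rate matches it, we assign that amplitude, A3, to maturation. We then compare A2/(A1 + A2) between conditions for the slow-folding population, and (A1 + A2) divided by the standard's signal for yield, stating that A3 is excluded. If the rates differ, trapping or aggregation deserves attention.

Remember that we have only inferred the immature molecules. Intact mass spectrometry may support us by showing species 2 or 20 Da heavier.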